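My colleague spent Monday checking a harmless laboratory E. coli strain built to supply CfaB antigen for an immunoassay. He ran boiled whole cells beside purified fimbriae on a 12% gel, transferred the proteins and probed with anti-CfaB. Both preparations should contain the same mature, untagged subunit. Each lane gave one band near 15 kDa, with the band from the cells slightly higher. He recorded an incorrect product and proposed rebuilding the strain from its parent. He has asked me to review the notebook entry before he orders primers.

The blot does not justify rebuilding yet. His reading assumes that identical denatured proteins must run level, but only one of these samples contained the rest of the cell. Whole-cell lysate can consistently slow CfaB, placing the correct subunit above its purified counterpart. Repeating the same two lanes could simply reproduce the gap. The original gel needed a lane of purified fimbriae mixed into lysate, and I recommend the following replacement.

1. Grow the CfaB-negative parent alongside the production strain, and prepare lysates with equal cell equivalents per lane.
2. Divide the parent lysate. Add purified fimbriae to one portion before adding sample buffer, choosing an amount that gives about the intensity of Monday's cell band.
3. Run four neighbouring lanes containing fimbriae alone, parent plus fimbriae, production strain and parent alone.
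4. Read the lysate shift from lanes one and two. There is no established allowance, so repeat the run to set a local tolerance.
5. Accept the identification if lanes two and three align and lane four lacks the band. Note in the record that both bands may lie above the pure subunit while remaining near 15 kDa.

If the call is still close, he should add fimbriae directly to the production lysate. Merging into one heavier band would favour a lysate effect. Two persistent bands would point to a real difference, such as incomplete processing. He could also hold the standard constant while reducing the parent lysate, to see whether the gap narrows.

These controls matter because the slowing has been described in only one laboratory's gel system, and the component responsible is unknown. He cannot assume it explains Monday's result. Finally, a matching band would establish only that the subunit is made. If antigen harvesting depends on surface fimbriae, he should confirm them by antibody agglutination or immunogold microscopy.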